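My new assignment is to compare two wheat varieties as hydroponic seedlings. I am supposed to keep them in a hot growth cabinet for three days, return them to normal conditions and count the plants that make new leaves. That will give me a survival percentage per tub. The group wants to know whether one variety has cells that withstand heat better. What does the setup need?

Each death I count will come from whatever the cabinet does to the plant, and warming air at fixed relative humidity also increases its drying power. Hydroponic Zhonghua 11 rice dehydrates during days at 42°C despite submerged roots, and survives better in saturated air than at 65%. A variety that merely saves water could therefore pass for one with tougher cells.

That effect isn't established in wheat, so I'll start with replicate tubs of one variety at 65% and near saturation. I'll match air temperature, record humidity and log leaf temperature, since humid leaves may run hotter. The exposure must leave some plants alive and some dead.

If survival differs in either direction, both varieties get tested at both humidities. I'll then also follow leaf relative water content through 36 hours, calculating 100 × (fresh − dry weight)/(turgid − dry weight), with an overnight soak for turgid weight. If survival is alike, I'll compare the varieties at one controlled, recorded humidity.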